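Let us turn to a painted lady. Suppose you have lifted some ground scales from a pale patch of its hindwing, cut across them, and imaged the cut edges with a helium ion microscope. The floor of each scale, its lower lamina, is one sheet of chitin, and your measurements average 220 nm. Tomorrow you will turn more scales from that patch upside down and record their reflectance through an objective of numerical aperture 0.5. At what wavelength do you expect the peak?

Add 40–80 nm to whatever the ideal film equation tells you. That adjustment outweighs the geometric refinements, because these laminae generally reflect as though they were 20–25 nm thicker than their cut edges appear.

Work it through with me. Maxima occur at 2nd·cosθ/(m + ½), where θ is the angle inside the film. Take n as 1.56, d as 220 nm and m as 1, and at normal incidence you get 458 nm. Your objective's cone trims about 2.5%, leaving 446. Stop there and you would announce blue. Make the addition, and you write down roughly 485–525 nm, blue-green to green. The troughs move redward too.

Was the section tilted, you ask? Five degrees costs about one nanometer. Was it coated with metal? Subtract the coating and the disagreement grows. We do not know the cause.

Nor does every laboratory agree, so test this on your own bench. Pair sections with spectra over several thicknesses, fit the shift, and see whether it predicts scales you kept aside.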